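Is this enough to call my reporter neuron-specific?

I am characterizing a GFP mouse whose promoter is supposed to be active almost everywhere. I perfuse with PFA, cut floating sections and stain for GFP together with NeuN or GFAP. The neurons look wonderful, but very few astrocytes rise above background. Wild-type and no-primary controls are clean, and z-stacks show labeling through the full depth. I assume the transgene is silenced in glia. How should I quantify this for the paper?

The standard approach is to count double-labeled cells in the sections you have, trusting the bright neurons as a positive control. Its flaw is that aldehyde-fixed astrocytes can contain GFP and still stain poorly right beside those neurons. Fixation probably hides epitopes, which pushes dim cells with fine processes below detection. Your clean controls address false positives, and your z-stacks show that antibody got in. Neither tests for this loss.

Try heat retrieval before you write "silenced." For 50 µm sections, do the following.

1. Sort neighboring sections from each mouse, wild types included, into heated and unheated groups.
2. Wash them. **Incubate the heated group for 15 minutes at 80°C in 0.1 M Tris, pH 8.0, plus 50 mM glycine.** Cool, then rinse in 0.1 M phosphate buffer. Don't count on extra Triton or room-temperature glycine to do the same job.
3. Block everything for 12 hours at 4°C in phosphate buffer containing 10% horse serum and 0.4% Triton X-100.
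4. Add rabbit anti-GFP and a NeuN or GFAP antibody from another species, initially at 1:1,000 in blocking solution, for 12 hours at 4°C. Include S100β or SOX9 for cortex, where GFAP misses many astrocytes.
5. Wash, leave in fluorescent secondaries at 1:1,000 overnight at 4°C, wash again and mount.
6. Use one set of confocal settings, chosen for faint astrocytes. Threshold each group against its own wild-type sections, since heat can shift background.
7. In each region, calculate the share of marker-positive cells that are also GFP-positive.

If the astrocyte share climbs while wild types stay blank and the tissue and markers hold up, use retrieval for the whole paper. If it doesn't, skip the step. The evidence behind it is narrow and qualitative, so it may not apply to your fixation and antibody. Save some unheated sections too, as heating can weaken native fluorescence.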